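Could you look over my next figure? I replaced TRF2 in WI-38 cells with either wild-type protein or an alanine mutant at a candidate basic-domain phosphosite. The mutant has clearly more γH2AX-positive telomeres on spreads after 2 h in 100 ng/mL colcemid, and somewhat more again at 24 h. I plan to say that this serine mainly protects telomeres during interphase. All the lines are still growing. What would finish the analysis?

Hold that conclusion until you have looked at interphase itself. Your reading relies on mitotic deprotection needing roughly four hours of arrest, but changing one TRF2 residue can apparently bring it forward into your first sample.

Fix untreated cells from the mutant, wild-type rescue, vector-only knockdown and control lines, and repeat the arrests in parallel. Aim for 45 nuclei, 15 early metaphases and 30 late metaphases per line in each of three biological replicates. Make sure the nuclei show damage after knockdown and protection after rescue.

Then subtract the wild-type rescue mean from the mutant mean, keeping each assay and replicate separate. If the mutant's nuclei are normal while its 2 h spreads stay high, report accelerated mitotic deprotection. The rise to 24 h then measures only the later part of the mitotic damage. If its nuclei are damaged too, some early foci may indeed be inherited.

Fixed samples give only indirect evidence of onset, so add G2 scoring and shorter arrests if your claim depends on excluding late G2.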